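When does no signal fail to mean no event?

In saturation-transfer NMR, the parts of a sugar that touch a protein give signals, provided their spectral lines stay sharp. A central contact can be smeared out of sight, probably by shuttling between bound and free states, leaving other parts to dominate the map.

In flies, a fluorescent marker of DNA recombination must be expressed to be seen. Placed inside a native gene, it may remain unlit in certain cells, possibly because they shut down that whole locus. Both readouts carry a proviso, though their mechanisms differ.

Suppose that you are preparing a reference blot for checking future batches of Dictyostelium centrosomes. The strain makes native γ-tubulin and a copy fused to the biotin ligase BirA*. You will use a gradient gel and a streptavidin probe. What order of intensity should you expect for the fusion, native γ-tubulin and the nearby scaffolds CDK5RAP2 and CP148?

This readout has a proviso too, and anything that fails it will be underrepresented.

| Method | Event | Proviso |
|---|---|---|
| NMR | Contact | Lines stay sharp |
| Fly marker | Recombination | Marker is expressed |
| BioID | Nearness | Protein accepts biotin |

Distance alone would put the fusion first and native γ-tubulin second. If they fail the proviso, that expectation would make good batches look faulty.

The actual order has to be learned: scaffolds strong, fusion weak, native γ-tubulin undetectable. Ease of biotinylation can overturn the distance ranking, bait included. Base your reference on scaffold bands above a ligase-only control, and show γ-tubulin's presence with an antibody strip. Before ruling out any other missing neighbor, use it as bait and look for this same pattern, since faint self-labeling amid strongly labeled neighbors suggests a poor substrate.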